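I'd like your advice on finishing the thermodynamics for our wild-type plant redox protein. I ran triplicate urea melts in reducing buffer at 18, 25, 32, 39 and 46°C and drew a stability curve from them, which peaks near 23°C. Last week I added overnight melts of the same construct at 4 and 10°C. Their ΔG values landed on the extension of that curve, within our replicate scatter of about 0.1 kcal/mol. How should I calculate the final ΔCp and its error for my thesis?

Most people would begin with a single Gibbs-Helmholtz fit to every temperature, and that is the right choice for you.

Trimming is needed when apparent stability at low temperature strays from what the warmer measurements predict, for instance by holding level and so understating ΔCp. Your 4 and 10°C values fall along a curve drawn without them, and they come from the very construct you are reporting. That problem is therefore absent, and dropping them would only cost you precision.

Enter all 21 values into ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], using absolute temperatures. The fit returns ΔCp together with Ts, where stability is greatest, and ΔHs, the unfolding enthalpy at Ts.

For the error, draw three replicates with replacement at each temperature, refit, and repeat about a thousand times. Take the central 95% of the estimates as your interval. In the thesis, include a residual plot and give the estimate from 18°C upward alongside the final one from the full range.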